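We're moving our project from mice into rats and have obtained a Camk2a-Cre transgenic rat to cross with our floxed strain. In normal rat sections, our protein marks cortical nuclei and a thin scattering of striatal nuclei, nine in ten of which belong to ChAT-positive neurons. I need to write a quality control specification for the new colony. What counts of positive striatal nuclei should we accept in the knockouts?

Do not specify unchanged counts on the strength of the promoter's name. In mice, BAC Camk2a-iCre recombines in around 80% of striatal cholinergic interneurons, enough to remove most staining of a protein distributed like yours. That figure cannot be assumed for rats, so regard these cells as targeted until you measure them.

Document the exact driver, cross it to a Cre reporter, and find r, the proportion of ChAT neurons labeled. Also note how many ChAT neurons normally contain your protein. Your cholinergic share of positive nuclei, f, is 0.9, so the expected fraction remaining is 1 − 0.9 × r. An r of 0.8 would leave 28%, assuming that residual protein clears and other cells are spared.

Base the final limits on actual nuclei per square millimeter in matched knockout and Cre-negative littermate sections, because alleles vary in how readily they recombine. Track ChAT density too, since stable density distinguishes deletion from disappearance of the neurons. If interneurons lose the protein, warn colony users that phenotypes may arise outside cortex.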